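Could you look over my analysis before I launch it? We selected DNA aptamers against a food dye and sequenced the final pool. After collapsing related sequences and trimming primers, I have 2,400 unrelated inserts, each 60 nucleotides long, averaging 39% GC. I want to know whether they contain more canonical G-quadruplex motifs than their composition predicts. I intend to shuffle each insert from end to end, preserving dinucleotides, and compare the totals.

Go ahead as planned. End-to-end shuffling misleads when a sequence is long enough to contain kilobase-scale G-rich patches, because diluting them lowers the expected count. Your inserts are 60 nucleotides long and are shuffled separately, so a G-rich insert stays equally G-rich and there is no broad patch to dilute.

Generate 1,000 shuffled pools and scan them exactly as you scan the real one, using the selected strand because aptamers are single-stranded. Report the observed total, the shuffled mean, and p = (1 + pools with at least your total)/1,001.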